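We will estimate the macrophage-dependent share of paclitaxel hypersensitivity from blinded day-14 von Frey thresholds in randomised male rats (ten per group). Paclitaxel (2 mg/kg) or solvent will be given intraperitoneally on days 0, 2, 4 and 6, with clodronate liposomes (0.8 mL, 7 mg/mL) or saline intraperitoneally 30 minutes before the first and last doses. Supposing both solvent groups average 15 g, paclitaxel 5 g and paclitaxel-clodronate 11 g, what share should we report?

I start with the deficits. Paclitaxel lowers the threshold by 10 g without clodronate and by 4 g with it. The equal solvent groups tell me clodronate isn't simply raising thresholds, although this assumes 15 g is not just the filament cutoff.

Saline doesn't control for the liposomes, so I wonder whether they could trap lipophilic paclitaxel in the peritoneum. Some partitioning is plausible, but it is reversible, competes with the drug's solubiliser, and mainly concerns two of the four doses. Mimicking this much rescue would probably require losing a large part of the cumulative exposure, whereas I would mostly expect delayed absorption. Could engulfing lipid alter macrophages by itself? It can, but that effect should be modest and transient beside killing them with clodronate, and testing comes eight days after the last injection. An empty-liposome group would check both possibilities, but neither seems likely to overturn the reading.

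I would report about 60%, calculated as (10 − 4)/10, describing it as the share of the day-14 threshold drop, in grams, prevented by liposomal clodronate relative to saline. That is a reasonable estimate of the macrophage-dependent share, bearing in mind that incomplete depletion would leave some macrophage contribution in the remaining 40%.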